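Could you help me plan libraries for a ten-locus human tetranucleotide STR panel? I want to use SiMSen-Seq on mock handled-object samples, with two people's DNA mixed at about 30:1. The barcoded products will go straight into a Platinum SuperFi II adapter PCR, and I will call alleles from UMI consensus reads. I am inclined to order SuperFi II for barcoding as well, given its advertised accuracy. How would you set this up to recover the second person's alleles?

I would keep SuperFi II for the adapter PCR and order Phusion Hot Start II for barcoding. Your hardest alleles will sit one repeat below the main contributor's, where stutter falls. Barcoding with the SuperFi II system puts about twice as much stutter there as the Phusion system does. Advertised accuracy concerns misincorporated bases, so it is a poor guide to slippage. Consensus will cut stutter about threefold, but on average the twofold gap remains.

1. Copy the whole Phusion recipe before adjusting anything, since the advantage belongs to the package. Each 10 µL reaction needs 0.1 U Phusion Hot Start II, its buffer at 1X, 2.5 mM MgCl₂, 0.5 M L-carnitine, 0.2 mM dNTPs, 40–100 nM of each primer and 1 ng DNA.
2. Heat at 98 °C for 3 min. Run four cycles of 98 °C for 10 s, 59 °C for 6 min and 72 °C for 30 s, and finish with 30 s at 72 °C.
3. Move 8 µL into a 25 µL SuperFi II adapter reaction and amplify for 27 cycles.
4. Sequence known single-source DNA first. Divide reads one repeat short by reads of the parent allele, skipping positions that overlap a real allele. Across loci, expect around 5% before consensus and 1–2% afterwards.
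5. If you want to try another product, give it 1 ng of that same DNA and the same adapter mix. Score both stutter values and the share of reads assigned to STRs, because some products deliver almost no STR reads when used for barcoding.
6. Set a threshold for each locus from your single-source results, and repeat the control whenever a reagent lot changes.

Then lock the recipe and run your 30:1 mixtures against those thresholds.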